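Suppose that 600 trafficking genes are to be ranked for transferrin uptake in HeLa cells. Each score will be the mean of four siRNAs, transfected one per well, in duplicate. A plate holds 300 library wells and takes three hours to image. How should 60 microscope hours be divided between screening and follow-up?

Before dividing, ask whether the design buys detail that the analysis discards. Distinct reagents help because their individual biases partly cancel, which repeats of one reagent cannot achieve. Much the same benefit may arise in a mixture, probably because each side effect is weakened while the shared action remains.

Here, resolving individual siRNAs takes sixteen plates, or 48 hours. Only twelve hours remain for weeding out off-target hits, and the ranking may be no better for it: a four-siRNA pool can be at least as reproducible as the mean of its members.

Because laboratories disagree about this, first run a subset twice in each format, and see which better tracks an independent vendor's averaged siRNAs. Unless singles clearly lead, screen equal pools at 20 nM total in duplicate. That takes four plates and twelve hours, leaving 48 for the pilot and for fresh sequences against the best candidates.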